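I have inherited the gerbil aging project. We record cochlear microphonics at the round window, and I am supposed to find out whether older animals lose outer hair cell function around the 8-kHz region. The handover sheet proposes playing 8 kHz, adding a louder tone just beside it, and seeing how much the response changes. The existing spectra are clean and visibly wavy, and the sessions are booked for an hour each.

I expect that change to be tiny, because a neighboring tone suppresses cells whose currents mostly cancel. In chinchillas at 4 kHz, it lies about 18 dB below the unsuppressed response, even with wavy spectra. Suppressing an octave higher brings it to roughly 8 dB below, but reports on the suppressor's place. So I will put the louder tone at 8 kHz, probe at 3.8 kHz, and subtract the complex 3.8-kHz amplitude with both tones from that with the probe alone. Those sizes are unverified in gerbils, so I will pilot both spacings.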